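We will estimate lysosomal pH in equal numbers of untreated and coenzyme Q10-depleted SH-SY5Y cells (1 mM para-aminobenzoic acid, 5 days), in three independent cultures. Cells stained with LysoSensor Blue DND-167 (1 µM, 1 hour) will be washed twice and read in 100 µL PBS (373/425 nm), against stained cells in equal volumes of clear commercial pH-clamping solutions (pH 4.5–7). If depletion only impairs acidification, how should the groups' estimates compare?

Let's start with what makes the light. DND-167 is a weak base that collects in acidic compartments and fluoresces when protonated, with a pKa near 5.1. If depletion lets lysosomal pH rise, we get less trapped dye and less light from each molecule. Both effects make the cells dimmer, and our calibration curve, which falls as pH rises, turns that into a higher estimate.

We have only one wavelength, so we should ask whether something else could change the brightness. More or larger lysosomes could offset the dimming, but we have matched cell numbers and are supposing that only acidification changes. Leftover para-aminobenzoic acid is also an unlikely source of signal, since it absorbs well below 373 nm and we wash twice. Cellular autofluorescence adds some background, but it would have to rise enough to replace the lost dye signal. Moving from pH 5 to 5.5 roughly halves the protonated fraction, so that would take a large change.

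Next we should ask whether the standards behave like the samples. Clamping removes the gradients that hold dye in lysosomes, so dye can redistribute, and the standards may not give exactly the same brightness at a given pH. That can bias the absolute values and the size of the gap. To reverse the ranking, though, it would have to reverse the slope of the curve, which is unlikely when acid switches this dye on. Both groups are read in the same volume of PBS against the same curve, so their order survives.

We should therefore see lower fluorescence and a higher estimated lysosomal pH in the depleted cells. Untreated cells should lie towards the acidic end, roughly pH 4.5 to 5.2. We can trust the direction more than the exact difference, especially above about pH 6, where the curve flattens.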